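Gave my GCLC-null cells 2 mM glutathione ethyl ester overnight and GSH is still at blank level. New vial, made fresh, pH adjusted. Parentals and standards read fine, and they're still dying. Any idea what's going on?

Most likely the ester isn't refilling the pool, which can happen even when fresh. Uptake is inefficient, it hydrolyses and oxidises in medium, and nulls can't replace losses. Dying cells also leak GSH, so you may be sampling too late.

Move your stocks into fresh 3 mM plain reduced GSH plus 100 µM β-mercaptoethanol. This can sustain pancreatic cancer nulls even while intracellular GSH stays depleted. Results vary between labs, so check colony formation at 10 to 17 days. Ferrostatin-1 may not help, as death can be largely apoptotic.

If you need GSH restored, try 2, 5 and 10 mM neutralised ester on still-healthy cells, wash well and measure at 2, 6 and 24 hours, normalised to viable cells. Include parentals to reveal toxicity. If an early rise fades, redose every 8 to 12 hours. If it stays flat, extract more cells in less volume and spike GSH into null lysate to check recovery.

If neither works, maintain the line with inducible GCLC cDNA and switch it off for experiments.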